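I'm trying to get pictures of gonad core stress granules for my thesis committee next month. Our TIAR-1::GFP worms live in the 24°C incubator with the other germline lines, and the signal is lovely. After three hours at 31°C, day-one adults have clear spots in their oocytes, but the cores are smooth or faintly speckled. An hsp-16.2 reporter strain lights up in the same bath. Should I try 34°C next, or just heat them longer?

Keep the heat shock and grow a fresh batch at 20°C from hatching. Worms raised at 24°C seldom build large core granules, although their oocytes and heat-shock reporter still respond. Your controls therefore cannot reveal this problem, and cooling grown worms overnight may not fix it.

Put a thermometer beside the plates and keep the worms fed. If the GFP silences, use an endogenous TIAR-1 tag or stain for CGH-1. Pick mid-L4s about two days after plating L1s, wait 18–20 hours at 20°C, and give sealed, seeded plates your usual three hours in the 31°C bath. Keep one plate unheated and image right away.

Use pilot pictures from this batch to define large, small and absent core granules, leaving oocytes and perinuclear P granules out of that count. Expect large ones in around nine of ten heated worms and almost no controls. If the cores stay empty, verify the strain's tiar-1 genotype.

This effect has not been widely tested, so heat a plate from your 24°C stock alongside to check it yourself.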